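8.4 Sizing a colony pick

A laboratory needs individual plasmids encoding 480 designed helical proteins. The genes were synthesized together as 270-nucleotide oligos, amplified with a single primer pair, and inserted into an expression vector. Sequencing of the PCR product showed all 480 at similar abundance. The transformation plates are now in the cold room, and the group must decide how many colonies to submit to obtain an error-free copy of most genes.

Base the decision on the plated transformants. Cloning can badly unbalance an even pool, so PCR-based forecasts may overstate recovery by tens of percentage points. How often this happens is uncertain.

Sequence plasmids scraped from spare plates bearing far more colonies than you will pick. Expected coverage after N picks is the mean of 1 − (1 − u·p·q)^N across all genes, where p is scrape frequency (zero if absent), and pilot clones supply the usable-pick fraction u and error-free fraction q. If coverage plateaus too low, remake the missing genes, because further picking gains little.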